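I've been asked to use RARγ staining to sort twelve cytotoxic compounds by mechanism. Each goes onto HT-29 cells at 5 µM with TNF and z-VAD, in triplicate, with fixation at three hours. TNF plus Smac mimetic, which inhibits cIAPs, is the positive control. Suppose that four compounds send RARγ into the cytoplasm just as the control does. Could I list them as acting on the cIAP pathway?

I'd be assigning a mechanism from the whereabouts of one protein in cells that are starting to die. A protein that has been singled out for release can look just like one that is leaving along with its neighbours. Triplicates won't separate the two, since either can be perfectly reproducible.

Here, any compound that releases nuclear proteins broadly would match my control, so the error would run towards too many cIAP hits. I don't know whether these twelve do that, but RARγ is known to leave in both ways. TNF plus Smac mimetic releases it while its paralog RARα stays nuclear, whereas TNF, cycloheximide and z-VAD release both, for unknown reasons.

So with RARγ alone I could only write "cytoplasmic, specificity untested". I'll image RARα under every compound and the control, with matched labeling and timing, before the cells rupture. For each receptor I'll compare the cytoplasmic share of the signal with the spread among untreated wells. Where both move, the entry is "not specific to RARγ". Where only RARγ moves, I'll confirm by fractionation, try the compound alone, and follow up with inhibitors and genetics before naming cIAPs.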